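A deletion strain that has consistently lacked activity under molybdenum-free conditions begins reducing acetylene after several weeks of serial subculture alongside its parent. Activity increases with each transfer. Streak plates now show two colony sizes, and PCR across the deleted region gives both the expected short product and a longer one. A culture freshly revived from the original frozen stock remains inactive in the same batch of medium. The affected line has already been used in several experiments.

The line has almost certainly been contaminated with its parent, which is taking over with each transfer. That explains the two colony sizes, the longer PCR product and the rising activity. The inactive frozen stock clears the medium, and a suppressor mutation would not restore the deleted DNA.

1. Stop using the line, freeze a sample for reference and restart from a PCR-verified colony of the original stock.
2. Test about five colonies of each size by PCR, alongside parent, original mutant and water controls. Expect the larger colonies on nitrogen-free medium to give the parental band and carry the activity. If the long band differs from the parent's, sequence it and identify the isolate.
3. Date the contamination using any saved pellets, DNA or stocks. Use a primer inside the deleted region, because flanking primers favour the short product and can miss a little parent.
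4. Treat experiments since the last verified clean sample as suspect, including those before activity appeared. Repeat those that support conclusions, since a changing mixture cannot be corrected for, and tell anyone who received the line or its data.
5. Replace shared liquids, use filter tips and separate medium bottles, and handle the mutant before the parent.

In future, limit each revival to the few transfers needed for molybdenum depletion, and include ammonium during those so that stray parent cells gain no advantage from fixing nitrogen.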